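Under the electron microscope, a reversed replication fork has four arms instead of three. Such forks can be scarce in BRCA-deficient cells and reappear with mirin, a nuclease inhibitor. This suggests that they were being degraded, but mirin also acts on a rival restart pathway, possibly causing more to form.

In mice, a drug against salt-inducible kinases can activate kidney gene enhancers more strongly than its target would explain. It also raises circulating parathyroid hormone, and that extra signal probably accounts for the excess.

In both cases, the difference between treated and untreated samples includes more than the process named on the bottle.

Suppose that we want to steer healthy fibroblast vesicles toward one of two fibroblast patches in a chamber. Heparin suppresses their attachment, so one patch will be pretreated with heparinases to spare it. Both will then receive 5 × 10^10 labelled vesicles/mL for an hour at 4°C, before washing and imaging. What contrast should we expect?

The design reads heparin's effect as a measure of heparan sulfate, much as mirin's is read as a measure of degradation. Being more highly sulfated, heparin may obstruct other contacts, or it may aggregate vesicles. Either would inflate heparan sulfate's apparent usefulness, and we might treat the wrong patch. The parallels justify that doubt, but cannot tell us what digestion will do.

What is known from fibroblasts is that heparan sulfate can shield against attachment, even of heparin-binding vesicles. The supposedly spared patch may collect about 2.5 times as many. This rests on one cell line and isn't found everywhere, so try separate wells first. Apply heparinases I and III at 1.2 and 0.6 milliunits/mL for an hour at 37°C, include a mock treatment, and confirm the loss by immunostaining. Adjust the detector on digested cells, keeping a tenth to five times control measurable, and only then choose which patch to digest.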